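It is tempting to read a high tension-probe signal at a cell's outline as the pull of protrusion. Retracting edges show it too, probably because the image includes upturned free membrane, which reads higher than membrane stuck to glass.

Similarly, a protein can appear to occupy caveolae, tiny membrane pits, when it really sits on adjoining clathrin-coated pits that the microscope blurs into them. In each case, something alongside is apparently counted in.

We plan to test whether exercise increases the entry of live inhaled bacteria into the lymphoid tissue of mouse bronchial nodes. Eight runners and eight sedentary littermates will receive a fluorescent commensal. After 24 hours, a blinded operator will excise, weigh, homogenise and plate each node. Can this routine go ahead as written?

This plan also reads a target and its border as one.

| Target | Neighbour included |
|---|---|
| Adhered membrane | Free membrane, probably |
| Caveola | Clathrin rim |
| Lymphoid tissue | Capsule and attached lymphatics |

Entry will be overestimated, and extra drainage in runners could pass for extra penetration.

The routine needs an imaging arm, because bacteria confined almost entirely to the node's periphery can produce up to about a thousand colonies. Keep plating to establish viability. In additional mice from each group, freeze fixed nodes with their attachments and section them at 10 µm. Mark B cells with B220 and T cells with CD3, tile the full sections, and record every intact bacterium's compartment. Report each animal's counts and the fraction within lymphoid tissue.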